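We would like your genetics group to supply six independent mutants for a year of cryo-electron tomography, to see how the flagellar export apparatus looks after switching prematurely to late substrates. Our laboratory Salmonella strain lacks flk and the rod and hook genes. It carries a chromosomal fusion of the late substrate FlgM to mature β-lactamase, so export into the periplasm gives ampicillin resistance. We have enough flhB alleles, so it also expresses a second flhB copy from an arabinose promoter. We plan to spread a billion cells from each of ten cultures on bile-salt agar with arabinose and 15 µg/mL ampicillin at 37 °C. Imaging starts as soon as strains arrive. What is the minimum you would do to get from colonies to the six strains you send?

Ten cultures give you up to ten assuredly independent mutants, so the quick route is to pick one colony from each, purify it on selective agar and send six. But imaging starts immediately, and your selection only demands that some β-lactamase reach the periplasm. If months of tomograms showed unswitched machines, what would we have sent you?

Satellite colonies should disappear on restreaking. Mutants with badly leaky envelopes should be held back by bile salts. The second flhB copy should mask recessive flhB alleles, although dominant ones could still get through.

The harder problem is resistance without switching. At only 15 µg/mL ampicillin, increased efflux or reduced permeability could suffice, and bile would not exclude either. Amplification or overexpression of the fusion could also turn slight background export into survival. These mutants would restreak perfectly well.

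I think that risk is substantial. Gene knockouts and duplications arise much more often than particular substitutions in an export protein, and you have deliberately suppressed a major source of true switch mutants. With a billion cells per plate, unwanted classes could easily dominate. Motility cannot sort them because the strain has no rod or hook, and sequence alone cannot tell us what an unfamiliar allele does.

I would therefore purify about four colonies per culture, freeze them and apply two checks. First, after growth with arabinose but without ampicillin, we would immunoblot periplasmic and whole-cell fractions for a native late substrate such as FlgK, alongside the parent and with a cytoplasmic marker for lysis. We want a higher exported fraction, which overproduction alone should not give. Second, we would sequence the genomes of the parent and the passing isolates, excluding flhB alleles and fusion amplifications. You would receive six from different cultures, or fewer if fewer qualify. I am fairly confident that those would be worth imaging, though much less sure that ten cultures will yield six. The two or three weeks involved are small beside your year.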